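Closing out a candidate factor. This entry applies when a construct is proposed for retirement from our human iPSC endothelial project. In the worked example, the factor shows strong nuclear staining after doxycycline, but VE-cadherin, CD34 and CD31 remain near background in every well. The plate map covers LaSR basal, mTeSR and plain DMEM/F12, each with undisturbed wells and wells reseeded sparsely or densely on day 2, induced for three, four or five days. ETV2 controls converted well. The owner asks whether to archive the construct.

1. Read the plate map first. A useful factor can look inactive when cells are never passaged or are induced in just one base medium. SOX17 can depend heavily on sparse replating, and ETV2 on the medium. This map already crosses both variables, so that concern does not apply.
2. Confirm expression, because a silent construct says nothing about the factor it encodes. The nuclear staining settles this.
3. Check the positive control, because failed antibodies would make any candidate look negative. The ETV2 wells show that the assay detects conversion.
4. Compare each marker separately with uninduced cells, since a double-positive gate can hide a partial response. All three are at background here.
5. Accept the negative result and archive the construct. An expressed factor that stays low across media, densities and induction lengths has had a fair test, and further rescue attempts are unnecessary.
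6. File the cell line, plate map and flow data with the decision, so that later users know which conditions it covers.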